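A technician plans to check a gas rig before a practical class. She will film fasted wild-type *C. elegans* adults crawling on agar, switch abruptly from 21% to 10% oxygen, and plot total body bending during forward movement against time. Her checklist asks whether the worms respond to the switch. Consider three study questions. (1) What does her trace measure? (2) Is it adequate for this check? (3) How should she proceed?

1. The data come from video frames in which software traces each worm's midline and measures the angles between neighboring segments. Adding their absolute values gives total bending. Her trace therefore follows how bent the body is, combining the regular crawling wave with turning postures.

2. Yes. The total can mislead in fasted, forward-crawling adults around DVA calcium peaks, and partly when oxygen declines gradually, because it stays nearly level while undulation and turning move in opposite directions. Those cases call for measuring the two separately. Her stimulus, however, is a sudden step from 21% to 10%, which shows in the total as a dip followed by a rise. That shape blends the opposing changes, but she only needs to know that a response is present.

3. She should keep forward-moving frames with dependable midlines, sum the absolute angles, and line up each animal's trace on the moment of switching. She then averages across animals and compares the curve with the preceding baseline. If the dip and rise appear, she ticks off the response on her checklist.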